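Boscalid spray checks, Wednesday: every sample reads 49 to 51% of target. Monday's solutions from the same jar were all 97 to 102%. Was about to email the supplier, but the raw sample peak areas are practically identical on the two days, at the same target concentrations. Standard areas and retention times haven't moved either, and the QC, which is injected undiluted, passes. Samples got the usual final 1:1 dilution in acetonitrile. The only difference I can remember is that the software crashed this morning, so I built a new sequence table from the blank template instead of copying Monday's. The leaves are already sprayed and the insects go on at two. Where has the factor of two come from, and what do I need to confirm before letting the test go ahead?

Almost certainly the new sequence table has the default dilution factor of 1, where Monday's had 2 for your 1:1 dilution. That halves every sample result but leaves the undiluted QC correct. Matching raw areas show that the solutions match Monday's, so there's no need to email the supplier.

Compare the dilution or multiplier column in the two tables. If it differs, enter 2 for the samples only and reprocess, without reinjecting. You should get 98 to 102%. If it matches, check the sample amount and standard concentration fields, and calculate one sample by hand from its area, including the twofold dilution.

Once that comes out on target, record the correction, keep the original report, and put the insects on at two.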